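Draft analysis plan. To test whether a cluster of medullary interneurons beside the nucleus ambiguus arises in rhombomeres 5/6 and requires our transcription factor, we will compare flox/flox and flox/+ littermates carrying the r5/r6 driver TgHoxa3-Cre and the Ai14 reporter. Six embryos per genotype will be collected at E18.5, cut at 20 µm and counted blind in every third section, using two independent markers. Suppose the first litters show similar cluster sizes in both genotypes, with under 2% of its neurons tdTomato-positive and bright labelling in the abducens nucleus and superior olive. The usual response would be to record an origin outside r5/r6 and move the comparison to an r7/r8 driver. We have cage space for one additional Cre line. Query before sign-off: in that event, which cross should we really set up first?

An unlabelled neuron tells us that neither it nor its ancestors made enough Cre to recombine Ai14. To turn that into a birthplace, we need to know that progenitors throughout both r5 and r6 would have been marked.

The bright nuclei make a failed reporter or a genotyping error unlikely. Counting every third section cannot turn a mostly labelled cluster into one under 2%, and two markers make misidentification unlikely. Poor deletion of the floxed allele could explain the similar cluster sizes, but not the missing tdTomato. Indeed, with so few cells showing Cre activity, those sizes say almost nothing about a cell-autonomous requirement for our factor.

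Now let us follow the labelled cells back. Abducens motor neurons in the mouse arise in r5, and the superior olive also draws heavily on r5. Both could be bright even if an r6 progenitor never saw Cre. Our driver is a transgene, whose activity can depend on its enhancer fragment and insertion site, so its name does not guarantee coverage. We have no evidence that it fails in r6, but neither control tests that, and r6 is a plausible source for cells beside the nucleus ambiguus.

An r7/r8 origin is plausible too. However, if we gave that driver our only slot and the cluster came from r6, we could spend months breeding in the floxed allele and obtain another negative. We can resolve the gap in a few weeks with mice we already hold.

So we first set up timed matings of TgHoxa3-Cre with Ai14 and collect at about E10.5, while rhombomeres can still be identified. We section through r6, locating it between the r5 domain and the Hoxb4 boundary at r6/r7, and check labelling across its dorsoventral extent. Thorough labelling releases the slot to the r7/r8 driver, while sparse labelling sends it to a driver that covers r6. I am confident in that order, though the origin itself remains open.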